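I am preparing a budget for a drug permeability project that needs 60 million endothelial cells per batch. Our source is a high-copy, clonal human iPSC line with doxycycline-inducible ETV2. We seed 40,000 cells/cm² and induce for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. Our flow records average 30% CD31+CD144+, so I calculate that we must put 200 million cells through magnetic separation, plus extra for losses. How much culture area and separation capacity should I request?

A budget scaled from that 30% would treat it as a fixed property of your line, and could commit you to separations you never need. Purity after ETV2 induction depends heavily on the base medium. Your recipe is LaSR, which can leave most cells unconverted. Its Advanced base includes insulin, which works against purity, though it probably explains only part of the shortfall.

Get new planning figures from a small pilot.

1. Set up Matrigel wells with single cells in mTeSR plus ROCK inhibitor, using 100,000, 200,000 and 300,000 cells/cm². They should nearly cover the surface overnight.
2. Induce for three days in ordinary DMEM/F12, with 1 µg/mL doxycycline as the sole addition. This is the decisive change. The population will shrink, so spare growing room brings no benefit.
3. Keep matching wells in your current recipe. Findings are inconsistent between laboratories and cover few lines, so verify the advantage before spending money on it.
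4. On day 3, record CD31/CD144 purity and yield per starting cell. Look for upward of 90% and a flat cobblestone layer without aggregates.
5. Reseed on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2. This stage restores numbers and tolerates insulin. Count and stain again on day 5.
6. Test acetylated LDL uptake, cord formation and TNF-α-induced ICAM1, along with the barrier properties your project requires.

Then divide the cells required by your measured yield per input cell. At a provisional fourfold yield on day 5, 60 million requires 15 million stem cells. At 200,000 cells/cm², that is 75 cm² for induction, before a safety margin. For the collagen IV area in cm², divide the projected day 3 harvest by 30,000. Request separation supplies if the pilot falls short or you are obliged to keep LaSR.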